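A brain spectroscopist would naturally assume that the peak at 3.56 ppm is myo-inositol. In mouse lumbar spinal cord, however, abundant glycine resonates almost on top of it and probably supplies most of the signal. Keeping the customary label overstates myo-inositol.

A plant breeder similarly trusts a PCR band of the correct length to show an undisrupted gene. Yet in a polyploid with insertions in both copies, a related locus can yield that length. In both fields, one measured property is asked to identify something that it doesn't uniquely describe.

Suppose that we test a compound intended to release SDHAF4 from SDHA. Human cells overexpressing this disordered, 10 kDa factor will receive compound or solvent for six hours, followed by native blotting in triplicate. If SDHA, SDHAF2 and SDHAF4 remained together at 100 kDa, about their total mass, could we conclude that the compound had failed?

"Together" here means only equally mobile, and a signal can outlast its supposed source whenever something else shares its position.

| Reading | Assumed source | Alternative |
|---|---|---|
| Spectral peak | Myo-inositol | Glycine |
| PCR band | Intact gene | Related locus |
| 100 kDa band | Ternary complex | SDHA–SDHAF2 plus SDHAF4 self-oligomer |

The oligomer needs no SDHA, so it could persist after successful treatment, and we would reject a working compound.

**What to do:** Locate the complexes by measurement. Those containing SDHA and SDHAF4 can run near 150 kDa, probably because of disorder, but this isn't found everywhere and needs confirming on your gel. Run purified components singly at several dilutions, and chilled, reconstituted complexes, beside the extracts. For membrane targets, match detergent and lipid before excluding any candidate. If the shift holds, regard the 100 kDa band as probably SDHA–SDHAF2 with separate oligomers, and judge the compound by loss of the 150 kDa band and of SDHAF4 co-precipitation with SDHA.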